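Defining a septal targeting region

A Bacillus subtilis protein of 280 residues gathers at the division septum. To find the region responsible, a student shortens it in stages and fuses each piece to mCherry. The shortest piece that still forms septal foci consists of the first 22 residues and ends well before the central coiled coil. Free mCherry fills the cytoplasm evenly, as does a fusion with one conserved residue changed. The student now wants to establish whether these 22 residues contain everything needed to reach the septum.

Retest the fragment with a strictly monomeric fluorescent protein, alongside dimerizing point mutants of that same protein. Although mCherry is called monomeric, it appears to self-associate weakly in bacteria. It could therefore pair two weakly binding fragments and do the job of the deleted coiled coil. If foci need both the sequence and the pairing, free tag and mutant fusion will both be diffuse. Those controls establish only that the sequence is necessary.

1. Fuse the fragment to superfolder GFP with lysine or arginine at position 206. Verify the plasmid, since the original protein has valine there.
2. Make two dimerizing counterparts, one with alanine at 206 and one with tyrosine replacing asparagine 149. Preserve the linker and tagged end. Agreement between the two argues against a peculiarity of either mutation.
3. Express each tag alone, and confirm that the full-length protein reaches the septum with the monomeric tag.
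4. Compare intact fusions at similar concentrations, because weak association grows with concentration. In each of three cultures, examine about 100 cells and divide the number with foci by the number that fluoresce.

Localization of the monomeric fusion means that no added dimerizer is needed, although the fragment might associate with itself. If the dimerizing fusions localize while the monomeric fusion and free tags are diffuse, describe the fragment as sufficient when dimerized. Check this by adding a leucine zipper to the monomeric fusion and looking for rescue. Foci seen only with mCherry are a tag-dependent result of unknown cause.

Artificial rescue does not reveal the native oligomeric state, and function requires its own assay. The evidence for this artifact is narrow, with pairing inferred rather than measured, so its frequency in Bacillus is unknown. The matched tags show whether it matters for a given fragment.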